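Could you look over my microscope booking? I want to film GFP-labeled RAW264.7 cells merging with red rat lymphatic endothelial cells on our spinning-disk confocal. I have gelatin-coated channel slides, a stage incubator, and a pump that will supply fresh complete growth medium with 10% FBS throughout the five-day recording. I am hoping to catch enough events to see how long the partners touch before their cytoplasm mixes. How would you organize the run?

Change what goes into the pump, because a steady supply of serum will probably leave you very little fusion to film. Seed one macrophage per 2.5 endothelial cells, close enough to touch, and allow overnight attachment in DMEM with 5% FBS. Rinse three times with calcium- and magnesium-free DPBS. Then record for five days in serum-free, low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free BSA, without endothelial growth factors. Perfusion is untested, so pilot it beside a static chamber and watch survival. Score only events that leave mixed cytoplasm around multiple intact nuclei.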